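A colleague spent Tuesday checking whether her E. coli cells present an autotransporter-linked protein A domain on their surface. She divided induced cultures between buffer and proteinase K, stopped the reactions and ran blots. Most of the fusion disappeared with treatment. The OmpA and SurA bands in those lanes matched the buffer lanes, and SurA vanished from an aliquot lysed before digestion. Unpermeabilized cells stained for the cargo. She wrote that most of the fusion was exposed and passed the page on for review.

Her conclusion stands. Fusion loss overstates display when expression damages the envelope and admits protease to the periplasm, which a steady OmpA band can conceal. That damage would show up as loss of a soluble periplasmic protein. Here SurA was fully retained in the very cells that lost the fusion, and the lysed aliquot shows that the enzyme could digest it. She can take one minus the treated-to-mock fusion ratio as the approximate exposed fraction, as usual. The staining agrees, and the entry can be signed off as written.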